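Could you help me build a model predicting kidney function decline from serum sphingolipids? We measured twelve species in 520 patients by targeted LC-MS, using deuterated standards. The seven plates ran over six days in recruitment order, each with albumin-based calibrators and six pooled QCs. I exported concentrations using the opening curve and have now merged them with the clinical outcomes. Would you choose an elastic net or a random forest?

Start with an elastic net, but recalculate its inputs first. Sphingolipid response ratios can drift over six days despite deuterated standards. Your export multiplies each true value by roughly the slope at injection divided by the opening slope. If outcomes vary with recruitment date, either model could learn injection order as though it were biology.

1. Return to the area ratios, R, and fit R = a + bC to each calibration series, weighting by 1/C, where C is concentration. Keep curves with r² above 0.99 and six or more standards within 25% of nominal.
2. Recompute every patient and QC as C = (R − a)/b, taking the passing curve nearest in injection time. One combined curve would leave any trend intact.
3. Plot slopes and QCs over time, since the size and direction of drift cannot be assumed. Retain lipids whose corrected QCs show no trend or steps and have a CV within 25%.
4. Fit the model to log concentrations, with scaling and tuning inside cross-validation. Also hold out whole plates to see whether performance survives.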